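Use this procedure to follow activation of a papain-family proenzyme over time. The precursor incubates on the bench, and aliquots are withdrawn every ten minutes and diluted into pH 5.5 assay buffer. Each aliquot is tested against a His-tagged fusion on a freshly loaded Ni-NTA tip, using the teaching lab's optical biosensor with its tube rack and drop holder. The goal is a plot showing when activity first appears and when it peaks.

The usual approach is to keep the tip in tubes, avoiding evaporation and transfers, but this makes even unactivated precursor seem active. Nickel holds the tag loosely at pH 5.5, and a couple of percent of the substrate can wash away per minute. A 4 µL drop essentially eliminates that net loss, so both the closing wash and the reaction belong there.

1. Use the same buffer for washing and diluting aliquots, with the shaker at 2200 rpm. Mismatched solutions shift the signal. Omit chelators and any blocking protein the enzyme could digest.
2. Zero the tip for 30 seconds in 250 µL of buffer, giving a reference for loading.
3. Coat it to saturation in 4 µL of substrate. Try 60 seconds at 14 µM, and keep the loading height consistent so that time points are comparable.
4. Carry off loose protein with a 60-second tube wash. Proceed on time, as the downward drift here is expected.
5. Move to a new 4 µL buffer drop for 30 seconds. The transfer offset passes before measurement begins, and the baseline should then lie flat. Local recapture of tagged protein is the suspected cause.
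6. Substitute 4 µL of diluted aliquot for the buffer. Cleaved pieces diffuse away, while the tagged ends stay, so the signal will not return to zero. No drop should sit for more than about five minutes, or drying will interfere.
7. Fit a straight line from roughly 2 to 10 seconds. Reverse its sign, subtract the drop blank rate, and plot the result in nm/s against activation time. Never correct with the drift from step 4, which would hide early activity.
8. Check that the most active aliquot gives half the rate when diluted twofold, so that the peak is not clipped.
9. Include buffer and inactivated-enzyme drops for the full read time. Experience with this arrangement is limited, and stronger acid may defeat it. Persistently falling blanks call for a different way of anchoring the substrate.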